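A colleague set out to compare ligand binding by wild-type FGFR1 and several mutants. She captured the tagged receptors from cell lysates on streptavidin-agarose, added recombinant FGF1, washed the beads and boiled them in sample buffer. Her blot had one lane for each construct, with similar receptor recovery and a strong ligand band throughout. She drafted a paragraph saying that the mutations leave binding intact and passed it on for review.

Accepting this blot could mean calling a defective receptor normal. FGF1 can bind strongly to streptavidin-agarose, and a boiled sample pools that material with whatever the receptor held. Every mutant-to-wild-type ratio is then pushed toward one. Nothing here separates the two sources, and subtracting a blank would be unreliable if the resin contributed most of the band.

She should repeat the work with FGF2. Although it is the more basic protein, it can give receptor-dependent recovery on this support.

For each sample, she should lyse roughly two million cells in 50 mM Tris pH 8.0, 150 mM NaCl, 1 mM EDTA and 0.1% Nonidet P-40 plus protease inhibitors, sonicate briefly and clear the debris. The lysate goes onto equilibrated resin for an hour at 4°C, followed by washes in lysis buffer and PBS. Each sample, including a matching volume of empty resin, then receives 5 µg FGF2 for another hour at 4°C. No heparin is required. She should wash with lysis buffer containing 0.3% Nonidet P-40 and then PBS, elute in Laemmli buffer, and blot for FGF2 and FGFR1.

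The empty beads must hold much less ligand than the wild-type beads. If they do not, she should vary the resin volume and number of washes. With that contrast established, binding is the ligand signal minus the empty-bead signal, with the difference divided by captured receptor.

Any claim of unchanged affinity needs a downward titration, because this dose is about 600 nM in 500 µL and could saturate a weakened receptor. Nor does binding in lysate show that a mutant reaches the cell surface.

Evidence for the recipe and the FGF1 background is limited, and the cause of the sticking is unknown. If she needs FGF1 specifically, she should first test it alone against several supports and blocking treatments.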